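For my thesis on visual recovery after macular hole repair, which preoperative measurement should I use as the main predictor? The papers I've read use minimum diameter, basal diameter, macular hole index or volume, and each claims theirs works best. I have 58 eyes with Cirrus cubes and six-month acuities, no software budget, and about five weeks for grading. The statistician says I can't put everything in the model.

Use minimum linear diameter. It is quick, needs only the Cirrus calipers, and underlies the standard size classification. No alternative has consistently beaten it.

1. Find the widest opening in each cube, then measure the narrowest gap parallel to the RPE, excluding any operculum. Horizontal slices can miss an oval hole's widest axis, so state the scan direction and note this limitation, leaving the values unadjusted.
2. Grade masked to outcome, and have a colleague repeat 20 eyes for agreement.
3. Model six-month logMAR acuity on diameter, kept continuous, plus baseline acuity and lens status at follow-up. Your 58 eyes support about four or five predictors.

Record basal diameter and height while each scan is open. Basal diameter is your best substitute if minimum diameter proves poorly repeatable, and the two give you macular hole index for a separate secondary analysis. Skip volume, which needs laborious segmentation.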